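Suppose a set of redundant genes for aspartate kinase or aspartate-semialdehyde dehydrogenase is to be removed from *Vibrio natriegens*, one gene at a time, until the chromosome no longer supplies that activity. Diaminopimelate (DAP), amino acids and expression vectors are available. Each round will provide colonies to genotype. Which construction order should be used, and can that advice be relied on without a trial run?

A mutant colony requires both an edit and subsequent growth. Growth requires DAP for the cell wall, which has three possible sources: a remaining isozyme, a complementing gene or the medium.

Early deletions leave the first source intact, so they reveal nothing about feeding. The last deletion removes it, and in *V. natriegens* that deletion yields no mutants despite added DAP. The cause is unknown, and the evidence is limited to one strain.

Because failed editing also yields nothing, you must hold the edit constant and vary the source. Attempt the last deletion in parallel in a complemented strain and an empty-vector strain fed DAP, lysine, threonine and methionine. Omit guide targets and homology arms from the complement, and confirm chromosomal deletions by PCR.

DAP-dependent mutants from the fed strain validate feeding. If only the complemented strain delivers, keep its mutants. If neither does, check editing and complement expression.

You can rely on single asd mutants, and kinase mutants retaining lysC1 or lysC2, needing no DAP. Neither route through the last deletion is assured. Try complementing first, and make that parallel attempt your trial.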